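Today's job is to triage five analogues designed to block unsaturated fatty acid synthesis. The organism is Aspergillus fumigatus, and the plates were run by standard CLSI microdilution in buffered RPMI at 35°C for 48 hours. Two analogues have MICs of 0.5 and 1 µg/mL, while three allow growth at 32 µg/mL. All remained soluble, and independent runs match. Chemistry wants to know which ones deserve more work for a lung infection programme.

These numbers arise from conidia germinating, or failing to, along a twofold dilution series in room air. They can mislead when an organism's susceptibility changes at the roughly 5% CO2 of tissue. That happens in Cryptococcus neoformans, where a lipid synthesis inhibitor can appear inactive in air, and for that yeast I would want both atmospheres before rejecting anything.

My plates contain A. fumigatus, however. The concern comes from cryptococcal biology, and the available evidence, though limited, indicates that CO2 leaves this mould's susceptibility to such an inhibitor unchanged. A paired plate could check that, but nothing here gives me a reason to delay the decision.

I will verify the growth, sterility and quality control wells, take the lowest completely clear concentration as the MIC, and report it with the incubation conditions. The two active analogues differ by one dilution, which is within ordinary assay variation, so both go forward to cytotoxicity testing. I will list the other three as greater than 32 µg/mL and recommend shelving them.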